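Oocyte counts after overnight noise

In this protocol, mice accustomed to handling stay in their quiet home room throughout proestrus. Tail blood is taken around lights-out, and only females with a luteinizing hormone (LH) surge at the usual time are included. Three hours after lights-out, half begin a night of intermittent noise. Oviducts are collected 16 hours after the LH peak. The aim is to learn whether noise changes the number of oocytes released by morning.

Morning counts arise because follicles rupture roughly 12 hours after the LH surge, and the released oocytes then spend some hours in the ampulla. When stress comes before the surge, some mice apparently ovulate early, and their oocytes leave the ampulla before collection. Such experiments require a search of the whole oviduct. Here the noise starts only after a documented, normally timed surge, so it cannot have set ovulation in motion ahead of schedule. The standard ampullary count is appropriate.

1. Keep collection at 16 hours after the peak, alternating between groups, so that both have had equal time to ovulate.
2. Transfer both oviducts intact into buffered saline, because a tear can let oocytes escape.
3. Check under the dissecting microscope that controls have swollen ampullae containing cumulus masses, which confirms that the collection hour is suitable.
4. Puncture each ampulla and count the oocytes, since this is where recently released ones lie.
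5. Add the two sides and compare totals between groups, because each mouse contributes one count. Report them as oocytes released by collection.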